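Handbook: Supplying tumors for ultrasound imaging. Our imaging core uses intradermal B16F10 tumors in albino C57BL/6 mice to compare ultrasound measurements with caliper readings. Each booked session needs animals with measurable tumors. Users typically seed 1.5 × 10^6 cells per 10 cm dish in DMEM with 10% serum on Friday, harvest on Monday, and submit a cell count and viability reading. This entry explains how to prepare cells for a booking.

The weekend gap matters most here, because that seeding density can reach 80% confluence by Saturday. By Monday, the cells may be highly viable yet poor at forming tumors.

1. Measure your growth rate and seed lightly enough to remain below 80% at every passage, or about 6 × 10^6 cells per dish. Crowded cells darken, become dendritic, and give smaller tumors or none.
2. Split new thaws at 50–60% and passage them three to five times, so that their whole recent history is controlled.
3. Examine the pellet after each centrifugation. Gray to white is what you want, as pale cells establish tumors better.
4. Replace a culture that has turned black with a new vial, whatever its viability. Dye exclusion cannot reveal this change.
5. Inject 2 × 10^5 live cells, at least 95% viable, within an hour on ice. Tug the skin, because a bleb that stays put is too deep.
6. Record day 4 diameters beside pellet color. The color guidance rests on one laboratory's experience, so confirm it in these hosts, using a sparse culture as your color reference.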